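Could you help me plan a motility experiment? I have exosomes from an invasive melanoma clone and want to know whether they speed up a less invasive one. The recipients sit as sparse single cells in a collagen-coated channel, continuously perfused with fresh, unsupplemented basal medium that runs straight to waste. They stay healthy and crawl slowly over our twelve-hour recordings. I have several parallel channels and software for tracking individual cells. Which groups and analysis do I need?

A straightforward addition experiment suits your system. Added exosomes can seem inactive when recipients are already surrounded by their own vesicles and strong growth factors, and such cultures call for inhibiting secretion and testing rescue. Your single-pass flow of basal medium carries secreted material away and supplies no growth factors, so there is no reason to bring in GW4869.

Feed one set of channels with donor exosomes, starting at 10 µg/mL of exosomal protein in the inlet reservoir. Feed another with plain liposomes, and a third with a mock isolate prepared from cell-free medium. Keep flow rate, coating and seeding density identical, since each can affect movement, and assign the channels at random.

Track the cells with the treatment labels hidden. Calculate each cell's speed as path length divided by time, average within each channel, and subtract the liposome mean from the exosome mean. Repeat on separate days with independent preparations, and put a confidence interval on those daily differences. An increase that the mock isolate lacks supports an effect of the donor material on motility.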